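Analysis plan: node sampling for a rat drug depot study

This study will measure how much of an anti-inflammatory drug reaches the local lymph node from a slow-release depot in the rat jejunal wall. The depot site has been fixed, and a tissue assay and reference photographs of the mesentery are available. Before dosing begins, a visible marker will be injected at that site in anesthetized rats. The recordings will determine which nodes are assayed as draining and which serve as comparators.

Node assignment will use black Chinese calligraphy ink (AMI), subject to a pilot. In mouse intestinal subserosa, 10 µl stays localized and labels the draining node within seconds. India ink and graphite will not be accepted as equivalents, because they deposit there without visibly draining and could make a draining node look like a comparator. Evans blue and Chicago blue at 2% are excluded because they drain with enough spread to cause the reverse error.

This evidence is qualitative, limited to one brand per ink, and may not transfer to rats. We will therefore first inject 10 µl, as supplied, into rat ileal subserosa. Acceptance requires a compact deposit and a darkened lymphatic and node within one minute. Failure despite good pockets will prompt a change of ink.

At the depot site, recording will precede injection through a horizontal, bevel-up 29G needle. Injections without a subserosal pocket will be excluded. A node will count as draining if an inked vessel connects it to the deposit at one minute. Assignments will be checked in separate rats by flow cytometry for labeled dendritic cells 24 hours after fluorescent antigen injection. All nodes will be assayed individually.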